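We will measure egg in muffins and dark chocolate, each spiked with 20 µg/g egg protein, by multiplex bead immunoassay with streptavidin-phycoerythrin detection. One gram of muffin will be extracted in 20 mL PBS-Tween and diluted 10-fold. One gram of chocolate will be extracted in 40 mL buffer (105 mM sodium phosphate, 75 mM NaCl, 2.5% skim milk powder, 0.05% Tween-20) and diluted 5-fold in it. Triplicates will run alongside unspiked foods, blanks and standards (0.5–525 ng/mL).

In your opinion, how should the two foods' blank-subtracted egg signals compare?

First we work out what reaches the beads. The muffin's 20 µg goes into 20 mL and is diluted tenfold, giving 100 ng/mL. The chocolate's goes into 40 mL and is diluted fivefold, also giving 100 ng/mL, comfortably within the standards.

The buffers differ, though, and blank subtraction cancels background without correcting any change in slope. Could roughly 9 mg/mL of milk protein suppress egg binding? It would need appreciable affinity for the antibodies or the egg proteins, and milk is a routine blocker precisely because it usually leaves specific binding alone. Its free biotin is washed away before streptavidin is added. We would expect only a modest buffer effect.

Recovery needn't cancel either, since cocoa polyphenols bind proteins. Here, however, we have roughly 350 mg of milk protein competing for them, against 20 µg of egg, which should spare most of the spike. Baking could sharply reduce muffin recovery, but only if the egg went into the batter, whereas we are spiking the foods themselves.

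So we should expect broadly similar signals, both well above the unspiked foods and corresponding to somewhere near 100 ng/mL, with chocolate perhaps somewhat lower. To calculate recoveries, we read each against standards in its own buffer.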